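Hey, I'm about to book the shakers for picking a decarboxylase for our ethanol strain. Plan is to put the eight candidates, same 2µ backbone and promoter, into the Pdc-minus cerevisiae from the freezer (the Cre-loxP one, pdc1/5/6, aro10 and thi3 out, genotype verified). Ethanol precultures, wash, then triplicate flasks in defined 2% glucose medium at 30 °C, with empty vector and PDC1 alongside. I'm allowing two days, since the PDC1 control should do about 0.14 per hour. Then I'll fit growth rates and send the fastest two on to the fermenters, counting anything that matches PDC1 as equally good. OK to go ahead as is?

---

A Pdc-minus strain should not grow in defined 2% glucose, so rescue is a reasonable sign of decarboxylase activity. Washing limits ethanol carryover, and the empty vector will reveal residual growth. Suppressors are unlikely to take over triplicate flasks in two days. Losing THI3 impairs induction of thiamine synthesis, but ordinary defined medium supplies the vitamin. At 0.14 per hour, two days allows nearly ten doublings, which is enough even with some lag.

But why does the PDC1 control manage only 0.14? Ordinary cerevisiae grows at roughly 0.35 to 0.4 per hour in such medium, and its main decarboxylase on a multicopy plasmid should restore much of that. Something else may be setting the limit. Plasmid burden could contribute, and so could the host: repeated Cre treatment with several loxP scars can rearrange chromosomes, which checks confirming the absence of five genes need not detect.

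Whatever the cause, such a ceiling would make every enzyme above a modest activity grow at the same rate. A barely adequate candidate and an excellent one could both match PDC1 with tight replicates, and the fastest two would be picked by noise. The difference might then emerge in the production strain, where flux is much higher. I think a ceiling is fairly likely, although I cannot identify its cause from these facts.

I would book the shakers, but use growth only to identify which candidates work, without counting a match to PDC1 as equal performance. From those same flasks I would harvest exponentially growing cells and measure pyruvate decarboxylase activity per milligram of extract protein across a few pyruvate concentrations. Among the candidates that grow about as well as the control, those activities should choose the two for the fermenters.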